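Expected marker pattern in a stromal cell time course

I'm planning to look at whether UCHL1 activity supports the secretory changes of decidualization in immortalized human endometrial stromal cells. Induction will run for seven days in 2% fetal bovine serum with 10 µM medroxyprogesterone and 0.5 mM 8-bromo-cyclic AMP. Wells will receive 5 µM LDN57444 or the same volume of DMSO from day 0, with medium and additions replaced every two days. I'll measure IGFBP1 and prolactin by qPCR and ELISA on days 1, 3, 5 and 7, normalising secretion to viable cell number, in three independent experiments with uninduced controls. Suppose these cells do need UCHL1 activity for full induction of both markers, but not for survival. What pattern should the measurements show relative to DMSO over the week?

Cyclic AMP and medroxyprogesterone together switch stromal cells into a secretory programme in which IGFBP1 and prolactin transcripts rise and the proteins then accumulate in the medium. LDN57444 is a reversible inhibitor of UCHL1's deubiquitinating activity, so adding it from day 0 and renewing it at each feed is intended to restrain that enzyme throughout induction.

The compound can also inhibit UCHL3, but the concentration matters. Its nominal half-inhibitory concentrations are roughly 1 µM for UCHL1 and 25 µM for UCHL3. At 5 µM, a rough binding estimate gives over 80% inhibition of UCHL1 and under 20% of UCHL3, with both probably lower inside cells. UCHL3 would have to control decidualization very tightly for so small a loss to matter. Since you are supposing that UCHL1 is required, this does not alter the prediction.

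Both markers should be induced less strongly with LDN57444 than with DMSO. On day 1, transcripts should be starting to rise in the DMSO wells, while secreted protein may be near the detection limit, so any difference will be small. By day 3, the inhibitor wells should lag in mRNA, with secretion following. The absolute gap should be clearest on days 5 and 7, when the DMSO wells are strongly induced. Because UCHL1 is needed for full induction, expect a blunted rise that probably remains above the uninduced controls, which should stay low all week. The two markers need not fall by the same proportion.

Viable cell numbers should be similar with inhibitor and DMSO, so the reduction in secretion will persist after normalisation. Compare the treatments at matching time points, since each ELISA reflects accumulation since the last medium change. The overall pattern is less IGFBP1 and prolactin mRNA and less secreted protein per cell, with survival preserved.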